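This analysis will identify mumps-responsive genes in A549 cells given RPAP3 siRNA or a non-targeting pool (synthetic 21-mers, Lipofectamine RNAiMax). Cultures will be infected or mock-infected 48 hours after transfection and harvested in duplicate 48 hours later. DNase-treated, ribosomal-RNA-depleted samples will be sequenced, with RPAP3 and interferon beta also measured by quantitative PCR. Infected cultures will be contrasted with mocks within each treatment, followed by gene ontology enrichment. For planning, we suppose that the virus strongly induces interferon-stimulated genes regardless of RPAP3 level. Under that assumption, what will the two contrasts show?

Each contrast is infected signal divided by its own mock, so we should first ask whether transfection could raise the mock baseline enough to hide induction. A549 cells can sense foreign RNA, but synthetic 21-mers lack the 5′ triphosphate and length that strongly activate RIG-I and MDA5, and these cells have little of the TLR7 and TLR8 activity that detects siRNAs in immune cells. Our mocks are also harvested 96 hours after transfection, whereas a transient response would mostly fade in a day or two. As a rough comparison, strong viral induction is 30- to 1,000-fold for the most responsive genes. Even a lingering threefold rise in baseline would leave about 10- to 300-fold. Transfection would have to approach the strength of infection to erase the contrast, which is unlikely, and the mock read counts and interferon beta qPCR would reveal it.

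Next we can ask whether the knockdown runs out. Three or four divisions in 96 hours would dilute the siRNA roughly tenfold, although crowding slows this and silencing commonly lasts that long. The RPAP3 qPCR will tell us, and under our assumption recovery would not remove the interferon response anyway.

Finally, mumps V protein antagonises interferon induction and promotes STAT1 degradation. That could limit the response within infected cells, but uninfected neighbours can still respond, and our premise of strong induction already takes that antagonism into account.

We should therefore see strong, largely overlapping upregulation of interferon-stimulated genes in both contrasts, including IFIT1, IFIT2, IFIT3, MX1, the OAS family, ISG15 and RSAD2. Both lists should be enriched for defence response to virus and type I interferon signalling. Genes near the significance cutoff may appear in only one list, so any claim of RPAP3 dependence needs an infection-by-siRNA interaction test, which should be near zero for these genes under our assumption.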